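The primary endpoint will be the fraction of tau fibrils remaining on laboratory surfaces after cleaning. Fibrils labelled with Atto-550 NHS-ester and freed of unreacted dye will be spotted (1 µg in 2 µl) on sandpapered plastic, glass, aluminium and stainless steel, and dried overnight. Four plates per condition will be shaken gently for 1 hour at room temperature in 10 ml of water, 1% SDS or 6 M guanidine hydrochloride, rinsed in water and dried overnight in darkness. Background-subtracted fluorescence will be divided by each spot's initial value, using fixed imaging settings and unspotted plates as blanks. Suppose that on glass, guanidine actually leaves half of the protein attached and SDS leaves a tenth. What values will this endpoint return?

Your ratio will track retained protein provided the dye stays attached and its brightness is similar before and after washing. The main question is whether either cleaner could extinguish it and mimic removal. To turn a true half into an apparent tenth, guanidine would have to abolish 80% of the remaining fluorescence. That is implausible here. Atto-550 is a robust rhodamine-type dye attached through a stable amide bond, and neither SDS nor guanidine attacks the dye or that bond in an hour at room temperature, as bleach might. Any reversible solvent effect should largely disappear because you rinse and image dry again.

Closely packed dyes can also quench each other, so loosening the fibrils could brighten the residue. At ordinary labelling densities, with both readings taken dry, I would expect a modest shift, far short of the fivefold difference in question.

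You should therefore get about 0.5 for guanidine and about 0.1 for SDS on glass, or roughly 50% and 10% remaining, correctly showing that SDS removes more. These values describe attached tau, without establishing whether it is still fibrillar or able to seed.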